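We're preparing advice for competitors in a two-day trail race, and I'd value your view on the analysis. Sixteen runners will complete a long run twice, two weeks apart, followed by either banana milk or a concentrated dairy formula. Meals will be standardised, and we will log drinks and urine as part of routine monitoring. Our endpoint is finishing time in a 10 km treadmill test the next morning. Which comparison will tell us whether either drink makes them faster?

Subtract each runner's finishing time after banana milk from their time after the formula, and estimate the mean difference with a confidence interval. Counterbalance the drink order, familiarise everyone with the treadmill test, and keep meals, start time and room conditions alike. Allow for session order in the analysis.

Milk recovery studies can go wrong when they rank drinks by fluid retention calculated from urine. These drinks are partly malabsorbed after prolonged running and can cause diarrhoea, and that calculation treats the water in stool as still in the body. Such a ranking needs stool records to support it.

Your endpoint comes from a clock. The intake and urine logs never enter it, so an error in estimated retention cannot alter your answer. If either drink affects running through hydration, fuel supply or an upset gut, that effect is already included in the finishing time.

Proceed with the ordinary paired analysis, without a stool adjustment, and base your advice about speed on the difference in times and its uncertainty.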